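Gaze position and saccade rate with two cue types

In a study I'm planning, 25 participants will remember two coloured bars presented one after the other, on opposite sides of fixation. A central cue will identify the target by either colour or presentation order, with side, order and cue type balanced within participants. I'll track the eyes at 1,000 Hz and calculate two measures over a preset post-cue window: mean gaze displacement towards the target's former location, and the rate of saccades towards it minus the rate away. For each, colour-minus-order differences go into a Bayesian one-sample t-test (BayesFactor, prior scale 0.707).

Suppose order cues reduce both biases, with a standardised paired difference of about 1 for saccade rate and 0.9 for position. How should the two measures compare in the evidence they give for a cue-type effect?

Both measures should give very strong evidence for a cue-type effect, with saccade rate giving somewhat more. Expect Bayes factors of roughly 600 for saccade rate and 200 for position.

With 25 participants, t is the standardised paired difference multiplied by five. If your observed effects match those values, you will get t(24) = 5.0 and 4.5. Bayes factors climb steeply in this range, so that small gap produces about a threefold difference in evidence.

Bayes factors also depend on the prior's width, which could decide the verdict if the data were borderline. Here they are far from it. Effects near 1 are well covered by a Cauchy prior with scale 0.707, and halving or doubling that scale would change each Bayes factor by roughly a third or less. Both would still overwhelmingly favour a difference, in the same order. You would need an implausibly narrow or wide prior to make either inconclusive, so the default is fine.

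The threefold gap does not establish that saccade rate is the more sensitive measure. Each effect size has a standard error of roughly 0.24, and a difference of 0.1 could easily reverse in another sample. Because saccades produce much of the gaze displacement, you can report the two as closely related measures that agree: order cues elicit a weaker bias towards the remembered location than colour cues do.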